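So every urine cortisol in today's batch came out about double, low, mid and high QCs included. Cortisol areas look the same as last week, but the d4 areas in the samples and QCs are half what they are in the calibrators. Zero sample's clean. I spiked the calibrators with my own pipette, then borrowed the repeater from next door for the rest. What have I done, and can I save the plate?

The repeater most likely delivered half the intended internal standard, which doubles the cortisol/d4 ratio in everything you spiked with it. On many repeaters the volume depends on both the dial and the tip size, so the wrong tip would do it. The plate is probably recoverable.

Before anyone changes the repeater, note its setting and tip. Then weigh ten dispenses of water from it and from your own pipette, at 1 mg per µL, and compare today's d4 areas with last week's.

- If the repeater delivers half and the calibrator d4 matches last week, you have your answer.
- If the calibrator d4 is twice last week's, your pipette was set too high or you spiked twice. Remake the calibrators.
- If both volumes are right and the sample d4 is low, check whether you filled the repeater from a weaker d4 solution.

The cleanest rescue is to extract fresh calibrators and QCs using the same repeater, tip, setting and d4 solution as the samples, then reinject the plate with them. The amount of internal standard only has to be equal throughout. Keep the plate sealed and cold meanwhile, and stay within your established extract stability.

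Alternatively, multiply the results by the measured ratio of repeater volume to pipette volume, which should be about 0.5. Take that factor from the weighing so that the QCs remain an independent check. Either rescue needs consistent dispensing, adequate d4 peaks and all three original QC levels passing.

If these are patient samples, hold the results and record the deviation. Your procedure may well require re-extraction from the remaining urine, which is also the fallback if the QCs still fail. Don't top up the finished extracts with d4, because a late addition cannot correct for extraction losses.

Next time, spike the whole plate with one device, and discard the repeater's first dispense.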